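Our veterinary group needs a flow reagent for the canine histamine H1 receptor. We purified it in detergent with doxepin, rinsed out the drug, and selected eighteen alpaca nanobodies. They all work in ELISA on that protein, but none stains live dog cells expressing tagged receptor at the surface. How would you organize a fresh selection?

Retest all eighteen with doxepin present before starting over. Nanobodies selected after drug washout can still require that drug to bind the outside of cells, so plain buffer may hide them.

Run vehicle, doxepin itself, histamine, and two unrelated antagonists side by side. Hold each ligand at saturation, at least 100 times its Kd, from preincubation through washes and readout, and treat receptor-negative cells identically. Rescue isn't assured for this receptor, and a rescued reagent will need its partner drug in routine use. Check persistent negatives on permeabilized cells before calling them intracellular.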